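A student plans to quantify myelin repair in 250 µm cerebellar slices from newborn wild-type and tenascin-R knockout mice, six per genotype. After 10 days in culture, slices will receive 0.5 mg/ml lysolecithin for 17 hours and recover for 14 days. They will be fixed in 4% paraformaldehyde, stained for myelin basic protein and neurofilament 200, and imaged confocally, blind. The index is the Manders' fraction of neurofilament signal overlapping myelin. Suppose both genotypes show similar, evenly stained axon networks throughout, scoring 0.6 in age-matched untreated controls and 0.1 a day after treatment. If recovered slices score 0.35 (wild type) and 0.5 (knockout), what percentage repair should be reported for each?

Percentage repair should express the myelin coverage regained as a fraction of the coverage lost. Dividing the recovered score directly by the control would give 58% and 83%, but would credit the residual 0.1 as repair. That residual must be subtracted from both the recovered and control scores.

The first question is whether the reference is fair. Newborn slices continue to myelinate in culture, and loss of tenascin-R could alter that development, so a pretreatment baseline or a shared wild-type control could mislead. Here, however, the controls are age-matched and both genotypes score 0.6. Both also fall to 0.1, so they have the same deficit to make up. The index cannot distinguish rewrapped axons from those myelinated for the first time, but it validly measures recovery towards the untreated level.

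The second question is whether the denominator of the Manders' fraction changes. Losing bare axons would raise the score without any new myelin, and uneven antibody penetration could also shift it. To turn 0.35 into 0.5 by axon loss alone, the knockout would need to lose about 30% of its neurofilament signal, all from unmyelinated fibres. The similar, evenly stained networks make that unlikely.

Finally, myelin debris or oligodendrocyte processes can overlap axons without forming sheaths. The score of 0.1 after treatment suggests that debris and chance overlap contribute little, and a shared background is removed by the subtraction. Proving that the sheaths are compact would need ultrastructure, but that is a separate claim.

The wild-type value is therefore (0.35 − 0.1)/(0.6 − 0.1), or 50% repair, and the knockout value is (0.5 − 0.1)/(0.6 − 0.1), or 80% repair. These should be reported as recovery of lost myelin coverage at 14 days relative to age-matched controls, with the knockout ahead by 30 percentage points.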